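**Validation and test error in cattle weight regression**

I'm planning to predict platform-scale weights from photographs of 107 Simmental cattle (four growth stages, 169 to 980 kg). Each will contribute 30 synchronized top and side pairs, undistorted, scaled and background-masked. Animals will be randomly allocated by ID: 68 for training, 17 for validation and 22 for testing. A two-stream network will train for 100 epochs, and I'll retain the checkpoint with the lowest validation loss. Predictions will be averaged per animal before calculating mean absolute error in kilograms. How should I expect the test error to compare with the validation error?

Splitting by ID keeps every animal's photographs in one set, so validation and test both measure performance on unseen cattle from the same population.

Choosing the best of 100 checkpoints makes the validation error somewhat optimistic, since the winner partly suits those 17 animals. However, successive checkpoints make highly correlated predictions, so this amounts to far fewer than 100 independent tries, and the bias should be modest.

Sampling variation will probably be larger. With roughly normal errors, the standard error of a mean absolute error is about 18% of its value for 17 animals and 16% for 22, giving roughly 25% for their difference. Averaging 30 image pairs reduces pose noise but adds no independent animals, and a few extra heavy cattle could raise either figure.

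Expect the test error to be similar to the validation error, slightly higher on average but quite possibly lower. If validation gave 20 kg, roughly 15 to 27 kg would be unremarkable. Report the test value with an interval bootstrapped over animals.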